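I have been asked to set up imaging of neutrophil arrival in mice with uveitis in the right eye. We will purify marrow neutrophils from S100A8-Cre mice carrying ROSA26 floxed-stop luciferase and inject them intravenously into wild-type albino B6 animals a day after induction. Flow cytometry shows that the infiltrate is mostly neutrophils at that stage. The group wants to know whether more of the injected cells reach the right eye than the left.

Most people would keep the neutrophil driver and compare the two eyes. Is there a reason not to? I would switch to LysM-Cre if the imaged mice carried the reporter themselves, because S100A8-Cre skin glows and may hide an inflamed eye. But our recipients are wild type. Only the transferred cells have luciferase, so the eyelids and skin produce no reporter background of their own. S100A8-Cre donors are fine. I will give luciferin, image both eyes with matching settings, and compare them as planned.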